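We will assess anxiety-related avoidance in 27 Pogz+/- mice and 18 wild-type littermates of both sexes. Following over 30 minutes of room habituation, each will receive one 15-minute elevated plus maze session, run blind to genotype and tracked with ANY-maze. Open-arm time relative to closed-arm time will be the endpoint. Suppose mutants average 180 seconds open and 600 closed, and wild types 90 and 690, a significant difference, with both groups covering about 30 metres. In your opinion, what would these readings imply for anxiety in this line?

Your figures give an open-to-closed ratio of about 0.30 in mutants and 0.13 in wild types. Both groups spend the remaining 120 seconds in the centre, so the mutants have exchanged 90 seconds of shelter for exposure, with no extra hesitation at the junction.

The first alternative I would consider is general activity, since a hyperactive mouse can spill into the open arms and a sluggish one can stay wherever it stops. Doubling open-arm time that way should require a noticeable difference in movement, yet both groups cover about 30 metres. Your own readings therefore make this explanation unlikely.

The maze surface and its cleaning also do more than intended. Residual cleaner or the previous animal's scent can linger in the walled arms and alter their appeal, while handling can make mice more cautious. These influences act on both genotypes, however, and blind testing leaves little room for systematically different treatment. They would need to track genotype, or affect mutants very differently, and nothing here suggests either. Both groups still strongly prefer the closed arms, so the shelter is working as intended.

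Tracking can also be affected by reflections or by a mouse leaning across a zone boundary, particularly if body size differs. That might misassign some seconds, but a 90-second shift with identical centre time is hard to produce from boundary errors.

I would read these results as showing that Pogz+/- mice avoid the open arms less than their littermates, consistent with reduced anxiety-like behaviour and not explained by overall locomotion. I would report it as reduced anxiety-related avoidance in the elevated plus maze. The assay does not tell you whether the mice feel less threatened or weigh the threat differently, but the behavioural conclusion stands.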